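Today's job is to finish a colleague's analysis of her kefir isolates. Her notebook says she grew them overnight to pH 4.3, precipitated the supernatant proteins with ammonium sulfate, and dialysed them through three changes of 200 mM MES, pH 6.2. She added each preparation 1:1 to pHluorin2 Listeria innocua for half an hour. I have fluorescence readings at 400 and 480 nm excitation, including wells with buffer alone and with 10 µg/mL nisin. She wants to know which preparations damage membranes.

What actually reached the cells? Raw broth at pH 4.3 would worry me, because acid with plenty of lactate can dim the reporter and erase its peaks despite the MES, making both high and low ratios untrustworthy. For raw broth I would neutralize first and look for the trough at 440 nm. But dialysis has removed the lactic acid and left these proteins in assay buffer. The harvest pH no longer matters, and I can use her two readings as they stand.

I will divide F400 by F480 to get R for each well and make sure that the nisin wells sit well below the buffer wells. Buffer is the right untreated reference, since it matches the samples. Percent intact is then 100 × (R − Rnisin)/(Rbuffer − Rnisin). I will average the replicates and list preparations at 50% or less as hits, to be confirmed from a fresh batch.

I will report the others as missing the cutoff against this strain at this dose. That conclusion covers only the material she recovered under these growth conditions.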